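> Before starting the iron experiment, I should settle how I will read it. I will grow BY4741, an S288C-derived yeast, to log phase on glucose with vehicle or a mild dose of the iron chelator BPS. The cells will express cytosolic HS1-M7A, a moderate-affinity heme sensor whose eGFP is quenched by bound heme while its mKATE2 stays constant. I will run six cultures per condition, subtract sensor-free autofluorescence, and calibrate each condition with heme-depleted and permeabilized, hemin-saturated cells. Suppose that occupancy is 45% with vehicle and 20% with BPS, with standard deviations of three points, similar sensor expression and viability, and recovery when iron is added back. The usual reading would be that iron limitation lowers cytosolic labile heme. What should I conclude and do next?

A fall from 45% to 20% is far beyond a scatter of three points across six cultures, so the question is whether anything other than heme could produce it.

BPS might alter the fluorescence itself, through cytosolic pH, chromophore maturation or background. However, you subtract autofluorescence and measure empty and saturated endpoints in each condition, which should absorb most such changes. Permeabilized cells do not perfectly reproduce intact cytosol, but both occupancies lie comfortably between the endpoints, and a small calibration error would not create a 25-point gap.

The sensor also binds the pool it measures, so more sensor could mean lower occupancy with the same heme supply. Similar expression removes that explanation. Dead or leaky cells are an equally poor candidate, given similar viability. An action of BPS unrelated to iron would not readily explain the recovery, and although added iron also ties up the chelator, iron withdrawal is much the simplest account.

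The strain deserves a moment, because I know that S288C derivatives carry a transposon insertion that impairs the heme-responsive regulator Hap1. That could affect the size of the response relative to other strains, and it would matter if you were inferring heme from Hap1-dependent transcription. Your sensor binds heme directly, and both conditions share the same background, so the comparison stands.

None of these alternatives holds up, and the direction makes biochemical sense because ferrochelatase needs iron to make heme. With simple single-site binding and unchanged affinity, the ratio of bound to free sensor falls from about 0.82 to 0.25, implying roughly threefold less available heme. That figure is more tentative than the direction, and it does not tell you about total heme or whether synthesis, trafficking or degradation changed.

If you get these numbers, I would conclude with high confidence that mild iron limitation reversibly lowers cytosolic labile heme in BY4741 growing on glucose. Run the experiment as designed and report the occupancies with that reading.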